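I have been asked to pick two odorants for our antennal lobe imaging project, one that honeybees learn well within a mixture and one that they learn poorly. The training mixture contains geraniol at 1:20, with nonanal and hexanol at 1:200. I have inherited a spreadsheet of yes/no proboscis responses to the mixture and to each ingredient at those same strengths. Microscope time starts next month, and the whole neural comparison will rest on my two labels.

What does a yes in this spreadsheet tell me? It says only that odour and memory together were enough to trigger extension. At these strengths a faint memory could manage that, so I could be choosing between scores that are all at ceiling. Putting everything at 1:200 would not necessarily help. I need a shared test level tenfold below the weakest ingredient, which means 1:2000.

I will make all three odorants at 1:2000, 1:200 and 1:20. Separate bees must first learn and discriminate them at 1:2000, or my "poorly learnt" odorant might simply be undetectable. The tenfold figure has little evidence behind it and comes from hexane on filter paper, so I will pilot our own solvent and cartridges. If everything still matches the mixture, I will go lower. If nothing draws a response, I will come partway back.

Then I will give at least 30 bees per mixture three rewarded trials, ten minutes apart, and a fourth the following morning. Unrewarded tests will climb from the lowest concentration, with odorants shuffled at each level. Between them I will present the mixture with 0.5–1 second of feeding, enough to maintain responding without filling the bees. I will exclude and count any that stop answering it. Other groups will get an equal mixture or a different dominant ingredient, to show whether the advantage follows concentration.

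After Cochran's Q, I will run nine McNemar comparisons against the mixture at 0.0056 each. I will also report the proportions, since failing to find a difference does not prove equal learning. Later tests follow more training, so isolating concentration would take one group per dilution.

I expect my labels to come from 1:2000, where a well learnt odorant should hold up and a poorly learnt one should fall away. The imaging must use this exact mixture, because the labels may not transfer.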